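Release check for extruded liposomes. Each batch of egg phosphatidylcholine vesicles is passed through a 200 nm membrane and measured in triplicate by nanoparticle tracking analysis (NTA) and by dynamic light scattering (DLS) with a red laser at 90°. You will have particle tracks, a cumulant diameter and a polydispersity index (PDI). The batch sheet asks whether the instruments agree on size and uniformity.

1. Estimate the NTA distribution by iterative maximum likelihood, because sizing tracks individually usually inflates its width.
2. Keep the number fractions pᵢ at diameters dᵢ. Thin-shell conversion to intensity weighting barely reconciles the means and typically leaves relative variance about 40% below PDI, making broad batches look uniform.
3. Compare m = Σpᵢdᵢ with the cumulant diameter, expecting it to be up to 20% lower.
4. Judge uniformity from both RV = Σpᵢ(dᵢ − m)²/m² and PDI, since neither is proven to give the true width. They usually agree within 0.05.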